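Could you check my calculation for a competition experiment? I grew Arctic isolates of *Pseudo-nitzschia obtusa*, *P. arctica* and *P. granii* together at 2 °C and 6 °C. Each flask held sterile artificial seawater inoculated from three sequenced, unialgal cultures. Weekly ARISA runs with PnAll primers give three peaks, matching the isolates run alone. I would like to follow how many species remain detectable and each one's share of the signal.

Go ahead and count the peaks, then divide each height by the sum of all heights in that flask's trace.

Those calculations can mislead with wild Arctic plankton, because PnAll also amplifies *Fragilariopsis oceanica* at 190 bp and possibly other polar genera. There, peaks need identifying before they enter a count or denominator. Your flasks began with sterile medium and three verified cultures, so no other diatom was available to amplify, and every peak is accounted for. Report the proportions as shares of amplified ITS1 copies, which may differ from shares of cells.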